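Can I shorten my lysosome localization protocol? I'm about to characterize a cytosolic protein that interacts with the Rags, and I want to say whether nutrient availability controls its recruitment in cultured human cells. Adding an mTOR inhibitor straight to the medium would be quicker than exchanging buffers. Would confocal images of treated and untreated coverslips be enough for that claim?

Best answer: No, that pair only tells you what the inhibitor does. Starvation and these drugs can move a protein in opposite directions. In cultured human cells, the Rag-dependent AP-5/SPG11/SPG15 complex accumulates on lysosomes after an hour of starvation, yet falls below its fed level with Torin1 or rapamycin. For another Rag partner, you shouldn't bank on either matching or opposite responses.

Keep a fed control, dose a second set with 250 nM Torin1 or 200 ng/ml rapamycin in medium, and starve a third in PBS with calcium and magnesium after three washes. After 1 h at 37°C, fix with 3% formaldehyde and permeabilize with 0.1% saponin. Co-stain your protein and mTOR, with LAMP1 in parallel. Expect mTOR to leave lysosomes on starvation and stay with the drug.

Use identical, unsaturated settings and count puncta at one threshold, in 20 or more cells per condition and three replicates. Skip total brightness, since released protein can make cells look brighter. Run all three conditions, and rest your nutrient claim on the starved versus fed counts.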